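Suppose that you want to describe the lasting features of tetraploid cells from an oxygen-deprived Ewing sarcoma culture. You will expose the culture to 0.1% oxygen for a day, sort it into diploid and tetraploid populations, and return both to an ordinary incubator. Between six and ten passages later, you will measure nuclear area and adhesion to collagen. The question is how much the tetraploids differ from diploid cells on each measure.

The answer depends chiefly on which diploids you choose. Those from the exposed flask seem ideal, since they share the tetraploids' history. In SK-ES-1 cells, however, their nuclei are normal just after sorting and enlarged after 6–10 passages, when they resemble those of the exposed tetraploids. Diploids with no history of hypoxia do not change. An early inspection therefore gives false reassurance, and a late comparison between siblings hides the enlargement of both. For other lines the outcome is not established, and the following procedure doubles as the test.

Begin with two cultures, and keep one in normal oxygen throughout. Sort diploids and tetraploids from each. Use a cell cycle reporter such as FUCCI with the DNA stain, because a diploid in G2/M contains as much DNA as a tetraploid in G1.

Next, measure nuclear area in the four fresh fractions against the parental line. Expand them in parallel, and repeat the measurement at the passage used for adhesion. Compare each with its own initial values. The never-exposed diploids, matched for passage and confirmed as stable, are the reference.

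If the exposed diploids have enlarged, measure their DNA content. Hypoxia may leave diploids liable to become polyploid later, or a few polyploid cells may slip through the gate and outgrow them. The cause is unknown, and nuclear area settles neither that question nor ploidy, nor whether the fractions adhere alike.

Include the unexposed tetraploids in the adhesion assay before ascribing anything to ploidy alone, since the reference differs from the exposed tetraploids in exposure too. If you require exposed cells that remain diploid, verify their ploidy at use. Assaying straight after sorting is worth trying, although the onset of the change is unknown and it could occur during a long assay.

Make the final decision at the assay passage. When both diploid fractions are unchanged, continue with the unexposed reference. When both have shifted, investigate culture, sorting and imaging. When only the exposed diploids have enlarged, retire them as a diploid control.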